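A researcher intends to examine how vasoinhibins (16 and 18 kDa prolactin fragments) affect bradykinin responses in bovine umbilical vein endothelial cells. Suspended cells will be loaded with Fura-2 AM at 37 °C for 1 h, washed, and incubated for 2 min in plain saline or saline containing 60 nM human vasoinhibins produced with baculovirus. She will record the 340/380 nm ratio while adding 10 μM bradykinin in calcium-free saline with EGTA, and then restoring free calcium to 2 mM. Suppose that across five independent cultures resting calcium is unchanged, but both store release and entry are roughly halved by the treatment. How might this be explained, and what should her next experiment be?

If this result proved wrong despite consistent cultures and normal baselines, I would trace it to the protein stock, because plain saline cannot control for whatever accompanies the vasoinhibins. Yet 60 nM is only about 1 μg/ml, so a typical stock would be diluted roughly a hundredfold or more. Ordinary buffer residues would hardly halve a response or compete with 2 mM calcium. Insect-cell expression largely avoids endotoxin, whose main endothelial effects take much longer than two minutes anyway. A contaminant would have to be potent and fast while leaving resting calcium untouched, which I think unlikely.

I could also go wrong by reading two reduced phases as two separate targets. That matters more, because entry depends partly on store depletion, so halving release could reduce entry without any direct action on channels.

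My leading explanation is therefore a real vasoinhibin effect early in the pathway, between the B2 receptor, Gq, phospholipase C and the IP3 receptor. Less IP3 signalling would release less calcium and recruit less entry. Next, she should measure bradykinin-stimulated IP3 or inositol phosphate production with and without vasoinhibins, and repeat the calcium protocol with about 1 μM thapsigargin to bypass the receptor. Reduced IP3 with normal thapsigargin responses would place the block at or above phospholipase C. Reduced thapsigargin release would suggest smaller stores, while normal release with reduced entry would indicate an additional effect on store-operated entry. Matched buffer and immunodepleted preparation are cheap confirmations to include, but I expect the inhibition to belong to the protein.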